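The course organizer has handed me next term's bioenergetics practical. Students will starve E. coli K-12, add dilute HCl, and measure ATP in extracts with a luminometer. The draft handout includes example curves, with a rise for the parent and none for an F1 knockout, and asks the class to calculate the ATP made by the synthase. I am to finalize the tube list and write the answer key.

Before writing an answer, I must know whether the starved knockout can make ATP at all. Losing F1 can be accompanied by weak substrate-level phosphorylation, which would flatten the curve for a second reason. Cells missing FO can keep their metabolism and still show some rise with acid. I don't know that K-12 behaves this way, so I will rehearse with our stocks.

The list becomes nine tubes. Parent, F1 knockout and FO knockout each get acid, a mock addition or 5 mM glucose, all from one starved batch per strain.

Students will calculate ATP per biomass, then the gain after each pulse minus the gain in the mock. Their first question will be which mutants match the parent on glucose, a fuel that supplies ATP through glycolysis. Only those may be subtracted from the parent's acid response.

The key will call that difference a provisional estimate and any leftover mutant rise unexplained. Should neither knockout pass, full marks go to "the synthase's share cannot be determined."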